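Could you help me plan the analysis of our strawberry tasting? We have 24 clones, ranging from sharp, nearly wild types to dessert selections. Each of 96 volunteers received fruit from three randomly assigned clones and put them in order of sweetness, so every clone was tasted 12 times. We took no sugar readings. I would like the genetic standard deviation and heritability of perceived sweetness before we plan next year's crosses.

Your main risk is underestimating the genetic standard deviation (SD). Clones this diverse could have a genetic SD of twice the residual SD or more. The sweetest would then hardly ever lose and the sharpest hardly ever win. Their extreme estimates look as though they should inflate the spread, but they carry such large variances that weighting nearly removes both tails.

About 30 tastings per clone generally suffice below that ratio, and above it you may need more than 100. With 12, plan on more tasting.

1. Fit a Thurstonian model, which treats each ranking as an ordering of hidden values with normal errors. Fix the residual variance at one and one clone's mean at zero, giving means m in residual SD units.
2. Invert the observed information matrix for covariances. Obtain quasi-variances q by minimizing the sum over pairs of [log(qi + qj) − log Var(mi − mj)]².
3. Plot q against m. A U shape is normal, but exploding tails warn of underestimation even if the fit converged. List clones always placed first or last, which have no finite estimate. Deleting them would also trim the spread.
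4. Fit mj = intercept + gj + ej by restricted maximum likelihood, with random clone effects g and weights 1/q. The square root of the clone variance is your genetic SD.
5. Calculate Cullis heritability as 1 − v/(2 × genetic variance), where v is the mean prediction error variance of pairwise clone differences. Values below about 0.25 are unreliable and may be overstated.
6. Simulate your design, convert the values to ranks and rerun both fits, recording bias and failures. Include true SDs above your estimate, since an underestimate can make replication look adequate. This also checks the replication guidance, which rests on limited simulations.

If the tails explode and further tasting is impossible, report only the clone order, which usually holds up well.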